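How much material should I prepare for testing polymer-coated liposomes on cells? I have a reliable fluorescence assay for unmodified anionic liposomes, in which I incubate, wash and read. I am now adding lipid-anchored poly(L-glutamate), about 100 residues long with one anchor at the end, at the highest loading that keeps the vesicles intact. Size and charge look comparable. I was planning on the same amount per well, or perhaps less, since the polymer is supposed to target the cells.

What you read after washing is the cells' own fluorescence plus bound and internalized particles. Unmodified liposomes supply a good deal of that binding themselves, and a coating can take it away. Densely end-anchored poly(L-glutamate) probably behaves like a polyethylene glycol brush, so plan for about tenfold less association, even with comparable size and charge.

1. Confirm the format. The decrease applies to dense end-grafts. The same polymer adsorbed over poly(L-arginine) gives roughly a tenfold increase, whereas putting it straight onto cationic liposomes should not be expected to help.
2. Confirm the loading. Suppression is expected near the maximum, about 0.15 weight equivalents of polymer to lipid, beyond which discs or micelles form. Anchors several nanometres apart can still shield, because the chains span the gaps.
3. Predict the reading as A + r(S − A), where A is autofluorescence, S is the unmodified total and r is relative association. With r = 0.1 and equal brightness, 80 times background becomes about 9 times background.
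4. Prepare about 1/r times your normal lipid, meaning tenfold, with extra for a pilot.
5. Run unmodified liposomes at the normal dose and grafted ones at 1, 3, 10 and 20 times that dose. Subtract A and correct for brightness. Within the linear range, divide grafted signal per dose by unmodified signal per dose to obtain your own r.
6. Interpolate the dose you need, making sure viability and wash background are acceptable. If the curve flattens too early, use unmodified or layered particles.

Don't skip the pilot. The tenfold factors rest on one ovarian cancer line, and compensating with dose is an extrapolation. Sparse grafts, shorter chains, terminal ligands or different cells may change the result. Another polymer can even reverse it, as lipid-anchored hyaluronan can in CD44-rich liver cancer cells, so measure r before scaling up any other graft.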